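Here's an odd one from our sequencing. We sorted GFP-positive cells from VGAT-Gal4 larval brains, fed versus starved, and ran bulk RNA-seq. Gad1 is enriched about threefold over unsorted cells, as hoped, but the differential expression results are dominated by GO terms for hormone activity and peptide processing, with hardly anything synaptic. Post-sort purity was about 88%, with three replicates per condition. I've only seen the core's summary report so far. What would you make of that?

My first suspicion is that you've sorted the insulin-producing cells (IPCs), because a commonly used VGAT-Gal4 labels them in larvae. They express peptide genes at enormous levels and respond strongly to starvation, so even 14 cells per brain could dominate the comparison, and cleaner sorting won't help. Threefold Gad1 enrichment shows that you enriched GABA neurons, but doesn't tell you which cells changed.

The next possibility is neurosecretory cells among the 12% of contaminating cells. The third is a real peptide response in GABA neurons, some of which do coexpress neuropeptides. The lack of synaptic terms isn't worrying, since those genes needn't change with starvation.

Ask the core for the counts, full differential expression table, PCA and purity of each sample. See which genes drive those terms, as it may be the same handful. Ilp2, Ilp3 and Ilp5 point to IPCs, while Akh or phantom indicates ring gland carryover. Then compare these, along with dimm and amon, between sorted and unsorted samples. Depleted or erratic markers that track impurity suggest contamination, whereas consistent enrichment suggests GFP-positive cells. Check that one replicate isn't responsible, and rerun the GO analysis with only expressed genes as background.

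The quickest bench test is to stain fed and starved VGAT-Gal4 brains carrying nuclear GFP for Ilp2 and the top two or three hits, by antibody or HCR, alongside Gad1. Ilp2 will show whether your line labels IPCs. For the hits, signal outside GFP cells supports contamination. Signal in GFP cells lacking Gad1 implicates the driver, and a change within double-positive cells is a result worth pursuing.

If it's contamination, remove the ring glands, tighten the singlet, viability and GFP gates, and sort both conditions on the same day. If it's the driver, switch to a Gad1 knock-in or try subtracting IPCs with Ilp2-LexA and LexAop-Gal80. Either way, confirm that IPCs lack GFP before sorting, and check GABA overlap, since other GABA-negative cells may remain. Single-cell sequencing is the fallback, but I wouldn't pay for more libraries before reading the gene list.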